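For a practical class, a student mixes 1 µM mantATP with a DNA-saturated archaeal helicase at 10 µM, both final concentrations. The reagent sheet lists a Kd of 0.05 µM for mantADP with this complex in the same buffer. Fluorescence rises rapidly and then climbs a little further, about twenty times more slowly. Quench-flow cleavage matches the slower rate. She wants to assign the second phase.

Question 1. Does she need a different analog before interpreting the amplitudes?

She does not. A change is warranted when the diphosphate Kd approaches or exceeds the enzyme concentration, because departing product then dims and can offset a conformational signal. Here the bound fraction is about 10/(10 + 0.05), or 99.5%. Essentially all the product remains on the enzyme, so she can keep mantATP.

Question 2. How should she analyze the traces?

She should fit the usual two exponentials, with no correction for product loss, and repeat at several enzyme concentrations in excess over nucleotide. A fast rate that increases linearly indicates binding. A slow rate that levels off indicates a step within the complex. A single-isomer label checks that mixed mant isomers are not responsible.

Question 3. Does agreement with quench-flow make the second phase cleavage itself?

It leaves that open, since cleavage would also follow the rate of a slower preceding rearrangement. She should run mantATPγS and confirm negligible hydrolysis during recording. If the slow climb persists, it supports a rearrangement ahead of cleavage.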